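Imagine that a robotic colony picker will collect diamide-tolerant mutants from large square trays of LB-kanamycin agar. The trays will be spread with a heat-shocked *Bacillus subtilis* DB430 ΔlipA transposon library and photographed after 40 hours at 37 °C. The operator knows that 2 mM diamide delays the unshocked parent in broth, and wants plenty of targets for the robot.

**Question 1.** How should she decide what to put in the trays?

Titrate diamide in those trays, using the real heat-shocked library, kanamycin and planned spreading density. Try 100, 200 and 400 µM beside a diamide-free control.

**Question 2.** Why not use the concentration she already has?

The robot would find nothing to pick. On this agar, the shocked library produces no colonies within 40 hours at just one fifth of the broth dose.

**Question 3.** Which tray should she copy for the full run?

She should copy the one with sparse, discrete colonies, expected near 200 µM, and pour the whole batch at that concentration.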